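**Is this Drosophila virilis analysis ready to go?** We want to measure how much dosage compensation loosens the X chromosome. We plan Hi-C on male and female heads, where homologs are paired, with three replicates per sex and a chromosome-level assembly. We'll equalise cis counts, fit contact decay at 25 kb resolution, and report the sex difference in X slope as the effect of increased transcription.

**Best answer:** Your groups differ in whether the thing measured has a neighbour attached along its length. Such an attachment can limit how a chain bends, so a free chain may fold differently without any change in its own composition.

The female X has that neighbour, while the male X is both solitary and upregulated. You might expect the missing inter-homolog reads to steepen the male curve, making your estimate conservative. However, a model of melanogaster chromatin predicts that unpairing alone makes decay shallower, probably because a lone fibre is more flexible and makes relatively more mid- and long-range contacts. If virilis behaves likewise, you would give transcription too much credit. That is a suspicion resting on one model, but equal cis counts do nothing to exclude it.

Add a control for pairing before you proceed. Simulate the X as a self-avoiding, semiflexible chain of 10 kb beads labelled with your chromatin states. In one condition, start two copies together and tether about 100% of active, 75% of Polycomb and 50% of other beads, substituting virilis estimates if you have them. In the other, start them apart without tethers, change nothing else, and let them refold. Sample a few hundred trajectories, count contacts within 160 nm, and fit as you do the data. Then split both simulated and measured curves by state. Lost pairing should shift inactive chromatin too, so don't assign a shift shared across states to transcription alone.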